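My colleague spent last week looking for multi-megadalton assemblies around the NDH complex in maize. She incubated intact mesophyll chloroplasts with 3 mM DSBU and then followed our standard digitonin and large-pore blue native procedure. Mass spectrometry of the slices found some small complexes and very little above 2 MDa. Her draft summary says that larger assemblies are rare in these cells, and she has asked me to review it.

That conclusion is premature, because the assemblies may be in her discarded pellet. DSBU-treated chloroplasts dissolve poorly in digitonin, and switching to dodecyl maltoside would recover little above 2 MDa. She should lower DSBU to 1 mM and extract for 20 minutes in 1% SDS, relying on covalent bonds to retain partners. The large-pore gel should run without Coomassie, with 0.1% SDS in the cathode buffer. Since experience is confined to Arabidopsis, she should compare detergents by high-mass MS signal in maize and include an SDS control without cross-linker.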